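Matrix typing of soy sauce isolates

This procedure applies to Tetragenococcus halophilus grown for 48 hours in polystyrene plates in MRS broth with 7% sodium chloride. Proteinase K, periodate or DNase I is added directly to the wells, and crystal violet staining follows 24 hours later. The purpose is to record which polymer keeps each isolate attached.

Most people start by ranking reagents by percent removal. That assumes staining can only fall, yet protease and periodate can increase it, possibly by opening up cell layers that remain attached. This mechanism is unconfirmed, and responses vary by strain.

1. Stain spare wells when dosing begins, because a day of treatment can affect continued development as well as removal.
2. Always include DNase. Extracellular DNA may support a two-day biofilm, and salty spent broth does not necessarily stop the enzyme.
3. Prepare complete buffer controls and cell-free blanks. Additives such as SDS can bind crystal violet.
4. Photograph wells before eluting, since wider coverage can reveal rearrangement.
5. Compute R = (treated absorbance − its blank)/(buffer control absorbance − its blank). Use a two-sided test so that increases count.
6. Record R below one as support for the target's role. For R near one, verify reagent activity in the broth, since failure looks like insensitivity.
7. For R above one, count attached cells. Extra color alone proves neither growth nor absence of the target.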